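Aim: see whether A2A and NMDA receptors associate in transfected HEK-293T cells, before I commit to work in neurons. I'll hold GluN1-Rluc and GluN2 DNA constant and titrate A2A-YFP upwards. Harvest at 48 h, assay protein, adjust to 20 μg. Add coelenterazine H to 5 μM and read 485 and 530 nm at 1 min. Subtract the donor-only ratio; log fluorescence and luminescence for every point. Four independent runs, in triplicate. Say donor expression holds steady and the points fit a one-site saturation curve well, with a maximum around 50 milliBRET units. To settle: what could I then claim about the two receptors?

Let's look at what saturation BRET assumes. It was developed largely on membrane receptors in transfected cells, and it needs a constant donor pool that increasing acceptor can progressively occupy. We have two membrane receptors, GluN2 to allow channel assembly, and measured, steady donor expression, so the method fits.

Could crowding alone give us the curve? Random encounters usually produce a roughly linear rise with acceptor density. They can mimic saturation if donor levels fall or YFP expression levels off, but we have ruled out the first and can exclude the second by plotting against measured fluorescence over luminescence. Extreme crowding could also bend the curve, but that is a less likely explanation for a clear plateau at 50 milliBRET units. An unrelated membrane receptor tagged with YFP, at matched expression, would strengthen the case.

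We could then claim saturable energy transfer supporting a specific association of A2A with GluN1-containing receptors in HEK-293T cells, with the tags within roughly 10 nm, consistent with heteromer formation. The plateau doesn't give us stoichiometry or the fraction associated, and we haven't shown direct contact, surface localization or native complexes. It is a sound basis for moving to neurons.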